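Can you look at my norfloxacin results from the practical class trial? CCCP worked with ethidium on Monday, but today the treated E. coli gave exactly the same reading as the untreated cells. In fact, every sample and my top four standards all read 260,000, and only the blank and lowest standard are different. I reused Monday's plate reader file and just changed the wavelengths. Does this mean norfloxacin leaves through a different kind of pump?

Your detector is almost certainly saturated, so these readings can't tell you anything about the pump yet. Four different standards giving exactly 260,000 means you've hit the reader's ceiling, probably because Monday's file kept the gain you used for ethidium.

Reread the plate if you still have it. With excitation around 280 nm and emission around 445 nm, lower the gain until the brightest well reads about 80% of the maximum, then keep that setting for the whole plate. The standards should now rise in a straight line. If they still hit the ceiling at low gain, check the stock calculation and dilute standards and samples tenfold in the same buffer. Extracts kept cold and dark should be fine to reread, but live cells need a fresh run.

For that run, try 10 µg/mL norfloxacin with and without 100 µM CCCP for 10 to 15 minutes. Wash quickly in ice-cold buffer, extract overnight in 0.1 M glycine-HCl at pH 3, then spin and read the supernatant in a black plate. Washing matters because, unlike ethidium, norfloxacin fluoresces well outside cells. Include drug-free cells with and without CCCP as blanks.

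Once everything is on scale, expect more norfloxacin in the treated cells. Save the settings as a separate norfloxacin file for the class.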